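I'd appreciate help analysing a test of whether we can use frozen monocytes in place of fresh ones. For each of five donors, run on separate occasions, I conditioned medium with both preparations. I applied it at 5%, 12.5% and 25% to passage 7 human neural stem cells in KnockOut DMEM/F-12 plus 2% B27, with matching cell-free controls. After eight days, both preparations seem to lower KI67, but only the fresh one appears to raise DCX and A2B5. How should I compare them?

Ordinarily you would compare treated wells with controls and take flat markers at face value. The weakness of that reading is that the culture itself can silence the response. Neurobasal/B27 can do so for both markers, and prolonged passaging for A2B5, with KI67 dropping all the same. The remedy is to rerun with young cells in KnockOut DMEM/F-12 and B27. Your passage 7 cells were in that medium from the start, and their response to the fresh preparation supports the setup. The ordinary comparison is right for you.

1. Calculate the percentage of positive cells per well, then average the technical replicates for each donor, preparation and dose.

2. Code treatment with three levels, namely cell-free, fresh and frozen. Plot each donor separately to see whether one is driving the pattern.

3. For each stain, fit percent positive ~ treatment × dose + (1 | donor), and look over the residuals. Donor and run coincide in your design, so one random term is enough.

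4. Estimate fresh minus control, frozen minus control and frozen minus fresh at every dose, allowing for multiple comparisons. The last contrast matters most. Finding one preparation significant and the other not does not show that they differ.

5. Compare the confidence interval for that contrast with the largest loss of activity you could accept. With five donors it may be wide, in which case the question remains open.

6. Review your monocyte viability records, since fewer living cells after thawing could mean weaker conditioned medium.

If the direct contrast confirms your impression, report that frozen monocytes gave a weaker early differentiation response in this line and medium, and keep using fresh ones for this purpose. You do not need another basal medium or a new stem cell stock to make that decision.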